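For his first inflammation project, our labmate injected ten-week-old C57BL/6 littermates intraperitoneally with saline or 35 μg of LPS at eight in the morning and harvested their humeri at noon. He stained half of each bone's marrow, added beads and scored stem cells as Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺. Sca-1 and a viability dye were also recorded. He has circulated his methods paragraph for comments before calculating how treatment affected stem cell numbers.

Substituting CD201 for Sca-1 is a common precaution against inflamed progenitors entering the gate, but at this harvest time it backfires. By noon, LPS will have pushed many stem cells below the CD201 threshold, and his calculation would record them as gone.

He should reanalyze every humerus using live singlets gated Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, a population expected to keep its size over those four hours. Because he stained half the marrow, each bone contains 2 × beads added × (gated events ÷ bead events) of these cells. CD201 frequency, intensity and subset numbers should go in a second figure, with positivity set by a fluorescence-minus-one control.

The case for the conventional gate is not extensive, so he should superimpose the groups' Sca-1 and c-Kit distributions. A shift accompanied by a changed total calls for comparing counts with and without Sca-1. If he repeats the experiment, a harvest at 24 hours would let him test whether CD201 rebounds, although the gate would need checking again at that time.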